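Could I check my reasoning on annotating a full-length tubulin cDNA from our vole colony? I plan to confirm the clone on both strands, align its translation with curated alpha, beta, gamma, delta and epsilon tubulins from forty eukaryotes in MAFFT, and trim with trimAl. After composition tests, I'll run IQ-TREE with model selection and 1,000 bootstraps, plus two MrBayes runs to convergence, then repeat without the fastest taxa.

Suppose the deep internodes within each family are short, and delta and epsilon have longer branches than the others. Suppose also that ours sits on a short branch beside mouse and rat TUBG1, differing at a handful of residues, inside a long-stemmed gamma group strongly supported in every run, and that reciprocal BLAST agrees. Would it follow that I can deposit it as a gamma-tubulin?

The claim we need to support is membership of a family, so let's ask whether anything besides ancestry could place this sequence among the gamma-tubulins.

Long-branch attraction is the obvious candidate. Delta and epsilon have accumulated more change than the other families, and an imperfect model could draw them together or misplace them relative to gamma. However, that would disturb the relationships between families. Our sequence sits on a short branch and differs from mouse and rat TUBG1 at only a handful of roughly 450 residues. Attraction cannot manufacture that near identity, and the placement survives removal of the fastest taxa. The long gamma stem also helps us, because it separates the family clearly from the alternatives.

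Short deep internodes make the branching order within each family uncertain, but we could rearrange those branches without moving the vole sequence out of gamma. Unequal composition or trimming could bias both tree programs alike, since they share an alignment. Yet we are comparing a rodent protein with almost identical rodent proteins, leaving little room for either effect. Reciprocal BLAST also agrees without relying on that trimmed alignment.

Could the clone differ from the curated references in some misleading way? Reading both strands addresses sequencing errors, while a frameshift or a chimera with another family would break the full-length match. A few amplification errors would not change its family. Mammals do have two very similar gamma paralogues, TUBG1 and TUBG2, so naming the exact orthologue is a finer question. Both are gamma-tubulins, however, so your proposed annotation holds either way. Nor does an annotation based on homology require us to demonstrate microtubule nucleation.

Given the results you describe, the risk of assigning the wrong family is very small, and I am highly confident in your reasoning. Go ahead as planned and deposit it as a gamma-tubulin.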